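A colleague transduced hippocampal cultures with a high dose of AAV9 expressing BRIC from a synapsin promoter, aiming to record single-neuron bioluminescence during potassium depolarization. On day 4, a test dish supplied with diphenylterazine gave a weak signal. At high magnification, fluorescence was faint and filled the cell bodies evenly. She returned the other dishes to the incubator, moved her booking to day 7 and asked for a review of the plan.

Keep the day 7 booking and let expression build. Waiting is a sensible response to faint, evenly labeled cells in this experiment.

Delay becomes costly when cultured neurons strongly express Orange CaMBI 110. That sensor can form extensive puncta by about day 5 after high-dose AAV, leaving fluorescent cells that emit little bioluminescence and fail to respond. The suspected, unproven cause is cross-linking through its two copies of a dimeric fluorescent protein. Her cultures express BRIC, which carries one monomeric fluorescent protein, so the CaMBI deadline does not apply. She can proceed in the ordinary way.

1. On the recording day, check cell health and fluorescence while choosing fields.
2. Add diphenylterazine to a sister dish and confirm that single cells are measurable and brighten on depolarization.
3. Collect light with a high-aperture 40× objective and no emission filter. Start with 2×2 binning and 2-second exposures, then adjust to the signal.
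4. Record an unstimulated baseline, bring potassium to about 30 mM final, and continue imaging through the response.
5. Subtract background to obtain each cell's luminescence, L(t). Because substrate consumption lowers the baseline, fit the unstimulated frames of each short recording to B(t) = (B₀ − P)exp(−kt) + P. Here B₀ is the starting level, P is the plateau and k is the decay constant.
6. Report each response as L(t)/B(t) − 1, along with the viral dose and recording day.
7. Give the same stimulus to neurons expressing a calcium-insensitive luciferase, whose output should barely change.

Her plan needs no earlier session or replacement culture.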